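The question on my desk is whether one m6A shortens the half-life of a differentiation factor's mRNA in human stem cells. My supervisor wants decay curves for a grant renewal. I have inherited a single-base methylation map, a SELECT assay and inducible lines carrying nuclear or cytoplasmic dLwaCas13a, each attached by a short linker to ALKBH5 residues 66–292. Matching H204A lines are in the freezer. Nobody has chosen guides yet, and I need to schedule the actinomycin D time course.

I should use the cytoplasmic editor with a spacer spanning the methylated adenosine, and verify editing before collecting any decay curves. My instinct would be to leave the base unpaired for ALKBH5, but this construct can be ineffective from only 3 nt away. An unchanged half-life would then wrongly suggest that the mark does nothing.

Counting the adenosine as 0, I will reverse-complement a unique window from −14 to +13, plus two shifted 28-nt windows that also include it. The placement rule has little direct testing behind it, so I will add one flanking guide as a check.

After 24 hours of induction, I will pick the guide with the highest SELECT product, calculated as 2^(−ΔΔCt) relative to an unmethylated position on that mRNA and to uninduced cells. Removal will probably be partial.

The time course will then compare that guide in active and H204A lines, with a non-targeting control. The bound guide could itself shield the site from YTHDF2, so only stabilisation beyond H204A counts as an effect of demethylation.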